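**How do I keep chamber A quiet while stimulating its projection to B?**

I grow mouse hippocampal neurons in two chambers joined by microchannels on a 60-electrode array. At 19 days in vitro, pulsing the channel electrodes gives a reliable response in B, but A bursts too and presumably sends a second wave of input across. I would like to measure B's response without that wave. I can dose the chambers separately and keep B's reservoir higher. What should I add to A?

**Best answer:** Add CPP and CNQX to A, at 50 µM each, and keep B's level about 2 mm higher. Blocking NMDA and AMPA/kainate receptors stops backward-traveling spikes from igniting bursts while the axons still conduct.

Avoid tetrodotoxin (TTX) here. Even against a counterflow, it can erase most of B's evoked response, probably by seeping to the segments you stimulate. B's spontaneous firing can look normal throughout. The evidence comes from one device design, so stimulate before and after dosing to confirm that A's response disappears and B's survives.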